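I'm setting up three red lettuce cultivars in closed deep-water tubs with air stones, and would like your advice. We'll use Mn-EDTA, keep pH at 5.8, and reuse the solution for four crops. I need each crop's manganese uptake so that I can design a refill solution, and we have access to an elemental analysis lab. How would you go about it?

A closed tub invites you to work by difference, but that charges every loss to a single consumer. Any catch-all measurement runs high if something else contributes. Virologists see this when they treat all the structural protein in a centrifuge pellet as non-infectious particles. A mutant can yield plenty while forming no recognisable particles, probably because protein-laden membrane debris comes down too.

For you, depletion would be the pellet and uptake the real particles. You could end up designing refills for twice the crop's actual consumption.

With manganese, the portion that leaves solution without appearing in the plants can be nil or more than half. EDTA, your pH and balanced budgets for other nutrients don't exclude a large gap. Its cause is unsettled, and root storage isn't a safe assumption. Depletion alone gives a maximum, which no fixed factor will correct.

At each harvest, dry, weigh and analyse young leaves, mature leaves and roots separately, then sum mass times concentration. Set the refill in mg/L to your target whole-plant concentration in mg/g times dry mass produced per litre transpired, about 3 g/L for greenhouse lettuce at ambient carbon dioxide. Raise manganese only if the tissues show a need.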